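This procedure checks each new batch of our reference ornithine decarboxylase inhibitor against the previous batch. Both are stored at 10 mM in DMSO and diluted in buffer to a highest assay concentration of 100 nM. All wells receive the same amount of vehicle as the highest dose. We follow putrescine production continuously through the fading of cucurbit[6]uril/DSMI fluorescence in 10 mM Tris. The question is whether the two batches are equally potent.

1. Work out the final solvent content, because DMSO can occupy cucurbit[6]uril in place of the dye. Losses become appreciable around 0.015%, and little signal survives at 0.5%. Going from 10 mM to 100 nM is a 100,000-fold dilution, which leaves 0.001%. This is comfortably under the working limit of about 0.005%, so use the normal continuous assay.

2. Include the customary enzyme-free wells with buffer, vehicle and each batch, and read them before and after adding putrescine. These reveal any direct effect of a compound on the reporter. They also confirm the solvent limit, which has not been widely tested, in our buffer.

3. Run both dilution series in replicate on one plate, with the reporter present throughout, so that they share the same enzyme and temperature.

4. Divide each initial slope by the uninhibited vehicle slope. With the reporter responding normally, this gives the fraction of activity remaining.

5. Fit an IC50 for each batch. Accept the new one if the difference lies within the assay's usual repeatability.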